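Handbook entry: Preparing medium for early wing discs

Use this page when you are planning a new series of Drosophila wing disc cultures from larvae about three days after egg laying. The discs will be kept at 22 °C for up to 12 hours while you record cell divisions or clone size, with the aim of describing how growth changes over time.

1. Supplement established long-term disc medium with 8.3 ng/ml adenosine deaminase (41.5 µl of fresh 10 µg/ml dilution per 50 ml). Hands-on experience suggests that young discs fare better with it than in the base recipe.
2. Omit methoprene, because it made no evident difference.
3. Before calling any plateau intrinsic, split siblings between enzyme and vehicle on two days, within one medium batch. Compare growth at 8–12 hours, since the culture could be responsible.
4. Retain the enzyme if it wins. If both groups stall, inspect its activity and dose, the handling, illumination and base medium.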